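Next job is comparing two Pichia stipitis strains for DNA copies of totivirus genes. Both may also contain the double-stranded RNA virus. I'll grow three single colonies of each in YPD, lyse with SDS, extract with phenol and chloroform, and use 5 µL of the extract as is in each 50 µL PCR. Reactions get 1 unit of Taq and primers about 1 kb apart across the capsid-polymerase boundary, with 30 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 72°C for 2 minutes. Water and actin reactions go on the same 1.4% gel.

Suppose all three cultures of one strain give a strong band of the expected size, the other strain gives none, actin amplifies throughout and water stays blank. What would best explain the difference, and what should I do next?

Reading a PCR band as evidence of DNA relies on the polymerase ignoring any RNA present. Your extract will contain RNA, potentially including abundant viral double-stranded RNA, so that assumption deserves a look. Taq does have weak reverse transcriptase activity, but it would need to copy about 1 kb from a very stable RNA duplex that must first melt and then stay open. In ordinary magnesium buffer, with no reverse transcription step, that is very inefficient. It is an unlikely source of a strong band in all three cultures after 30 cycles.

The method also assumes that crude extract permits amplification. Residual SDS or phenol could inhibit Taq, but actin amplifying throughout argues against that explaining the negative strain. A blank water control and a consistent split by strain likewise make stray contamination unlikely.

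The best explanation is that the positive strain carries a DNA copy spanning the capsid-polymerase boundary, most likely integrated in a chromosome. The other strain either lacks it or has a version with altered or missing primer sites. Neither result tells you whether the RNA virus is present.

Next, sequence the band to confirm its identity, then establish integration by amplifying and sequencing junctions with the flanking yeast DNA, using the genome sequence or inverse PCR to find them. Primers in both flanks will show whether the negative strain has an empty site or a diverged copy. A DNase-treated aliquot should lose the band, which is a cheap confirmation of the template.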